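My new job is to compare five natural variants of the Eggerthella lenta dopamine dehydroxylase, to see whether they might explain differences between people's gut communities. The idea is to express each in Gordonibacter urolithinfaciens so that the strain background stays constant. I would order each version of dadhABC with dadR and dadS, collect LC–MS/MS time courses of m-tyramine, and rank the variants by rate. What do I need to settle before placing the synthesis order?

The contents of the insert come first. In this host, the dopamine enzyme is inactive with just its subunits and regulators. I would get five flat lines, learn nothing about the variants, and have to clone everything again. Transferring dadhA–I with dadR and dadS gives activity, so that is my starting design.

Could I trim it to save money? Certainly not within dadhD–H, where removing any single gene abolishes the reaction. That includes the hypothetical gene and the one with a helicase domain, which I would otherwise have cut first. Those five probably help with expression, maturation and electron delivery. I could lose dadhC, dadS or dadhI individually, but dropping them together would mean retesting activity, and the saving is not worth it.

Could I reuse accessory genes from a catechin dehydroxylase plasmid? No, that set does not support the dopamine enzyme.

So my order of work is this.

1. I will read the entire dopamine locus in each donor and make sure that a contig break has not hidden part of it.

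2. I will design each construct with that donor's own dadhA–I, dadR and dadS in the same vector. I will note any differences outside the subunits, since they will be part of what I am comparing.

3. I will sequence every finished plasmid completely. One broken accessory gene could make a good variant look dead.

4. I will grow the five strains anaerobically with dopamine, in replicate, next to their donors and an empty-vector host.

5. I will quantify m-tyramine against a standard curve and divide the early rate of formation by cell density. A blot cannot stand in for this, because the enzyme protein still appears when most of the required accessory genes are singly deleted.

I am rewriting the synthesis request for five complete clusters, each with both regulators.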